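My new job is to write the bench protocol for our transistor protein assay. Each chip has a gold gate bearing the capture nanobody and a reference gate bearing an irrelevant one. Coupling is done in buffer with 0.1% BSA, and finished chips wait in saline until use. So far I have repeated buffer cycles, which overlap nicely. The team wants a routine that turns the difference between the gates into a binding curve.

The essential line will be this one: keep every gate, sensing and reference alike, in 10 nM lysozyme in 1× PBS overnight at 4 °C. Despite BSA, a reference gate may change potential on meeting protein, even if none stays attached. Overlapping buffer cycles cannot show that, and subtraction would write the change straight into my binding curve. The lysozyme soak is there to suppress it.

On the day, users will rinse with 1× PBS, allow 15 minutes in blank sample buffer at room temperature, then rinse and take the baseline in 0.001× PBS. Each sample follows for 15 minutes at physiological salt, with identical rinsing and readout.

Nobody has established why this works, or how widely. I should give spare references, soaked and unsoaked, the whole analyte range and analyte-free matrix, and plot every gate separately. I want references within blank variability and concentration dependence only at the sensing gate. If unsoaked references already pass, I can drop the soak. If positively charged lysozyme interferes with an acidic analyte, I will screen other dilute proteins.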